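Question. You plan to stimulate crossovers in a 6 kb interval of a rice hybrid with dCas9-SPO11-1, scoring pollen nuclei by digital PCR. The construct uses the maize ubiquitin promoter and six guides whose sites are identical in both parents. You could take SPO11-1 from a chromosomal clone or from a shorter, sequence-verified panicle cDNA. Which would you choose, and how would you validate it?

Model answer. Unequal guide matching between the parents can be dismissed, because the sites are identical. The real difference is that one source is a whole gene and the other a copy of one processed message. Introns can support expression and allow several products, so removing them may abolish function while leaving the reading frame perfect.

Rice SPO11-1 is alternatively spliced, and its cDNA fusion can fail to rescue sterile mutants where the genomic fusion succeeds, although the reason is unproven. The shorter construct could therefore make a responsive interval look unresponsive.

I would choose the chromosomal clone and keep its introns. Since laboratories report mixed outcomes, I would first transform callus from seeds of a spo11-1 heterozygote, identify homozygous null regenerants, and compare their fertility with dCas9-only controls, checking anthers for intact fusion. I would then type test pollen beside wild-type hybrid pollen and a mixture from both parents, whose false recombinants can rival the true signal and must be subtracted.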